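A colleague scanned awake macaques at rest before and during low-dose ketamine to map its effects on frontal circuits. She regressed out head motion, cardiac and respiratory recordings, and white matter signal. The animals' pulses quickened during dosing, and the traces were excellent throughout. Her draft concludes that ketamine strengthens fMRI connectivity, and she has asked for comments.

The quickened pulse matters, because it suggests that the noise changed between conditions. Spatially structured artefacts can survive excellent recordings, and removing them can turn mostly increases into mostly decreases. Whether macaques show this reversal needs checking.

She should run spatial independent component analysis (ICA) on each run, regress the noise components jointly with motion and physiology, and compare results with and without ICA. Next, she should add phase-randomised copies of the ICA and physiological regressors to a tissue-and-motion model. If these reproduce the ICA result, nonspecific signal loss may explain it.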